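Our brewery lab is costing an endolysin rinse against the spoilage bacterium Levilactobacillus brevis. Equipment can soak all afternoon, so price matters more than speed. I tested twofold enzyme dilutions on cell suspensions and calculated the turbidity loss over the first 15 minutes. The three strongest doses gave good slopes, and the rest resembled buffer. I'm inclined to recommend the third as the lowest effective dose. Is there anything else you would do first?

I would give the cheaper doses more time. Endolysin clearing is often S-shaped, and dilution stretches the flat opening phase. A dose that does nothing visible for an hour may still work within your soak.

Rerun the dilutions from an OD near 0.6 for three hours or more, continuing until the declines level out. Take readings every minute, with a short shake every five, and follow cells in enzyme-free rinse throughout.

After correcting for the control's decline, fit each completed trace to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. This describes a fall from A1 to A2, centered at t0, with width τ. Give every dose two numbers: its lag, t0 − 2τ, and its peak rate, (A1 − A2)/(4τ). If a strong dose acts instantly, read its steepest slope directly and leave the lag unresolved.

Base the recommendation on colony counts at one and three hours, compared with untreated cells of the same age. Long lags do not occur with every endolysin, and this run will show whether yours has them.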